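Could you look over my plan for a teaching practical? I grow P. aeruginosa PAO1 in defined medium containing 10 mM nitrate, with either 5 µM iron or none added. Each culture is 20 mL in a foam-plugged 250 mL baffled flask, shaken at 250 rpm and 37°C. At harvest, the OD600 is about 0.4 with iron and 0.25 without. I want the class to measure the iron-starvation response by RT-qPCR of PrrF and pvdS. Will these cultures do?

Yes, leaving out iron suits these cultures.

That approach can fail when P. aeruginosa lives by respiring nitrate without oxygen. Cells given no iron then almost stop dividing yet hardly induce PrrF or pvdS, so neither a thin culture nor low cellular iron demonstrates a response. The remedy in that setting is to keep iron in the medium and add the Fe(II)-binding protein calprotectin, which allows both growth and strong induction.

Your medium contains nitrate, but shallow, dilute cultures shaken hard in vented baffled flasks are respiring oxygen. Omission works aerobically, so proceed as you intended.

1. Acid-wash the flasks and make the medium with high-purity water, since stray iron weakens the contrast.
2. Grow at least three independent precultures. Wash each in medium without added iron and split it between the two conditions at equal starting density.
3. Keep your present volume, plugs, and shaking speed.
4. Harvest while both arms are still growing, and stabilize the RNA immediately.
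5. Extract with a procedure that retains small RNAs, treat with DNase, and reverse-transcribe equal amounts. Include controls without reverse transcriptase.
6. Measure PrrF, pvdS, and a reference transcript that you have confirmed is stable across both conditions.
7. Subtract the reference Ct from each target Ct to get ΔCt. Subtract the iron-supplemented ΔCt from the unsupplemented ΔCt to get ΔΔCt. With primer efficiencies near 100%, the fold change is 2^(−ΔΔCt).

Expect both targets to rise clearly without iron. If they do not, look first for contamination from glassware or reagents.

Laboratories have had mixed results on how oxygen affects this response, so run the practical once yourself and confirm induction before the class meets.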